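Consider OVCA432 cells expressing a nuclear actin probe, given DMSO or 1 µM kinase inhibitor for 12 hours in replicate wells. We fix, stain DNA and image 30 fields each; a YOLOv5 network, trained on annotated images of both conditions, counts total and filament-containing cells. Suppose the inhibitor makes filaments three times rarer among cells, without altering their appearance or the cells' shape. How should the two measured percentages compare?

Let's write down what the network reports. The measured positive fraction is the true fraction times the sensitivity, plus the negative fraction times the false-positive rate. We then ask which errors cancel between the wells.

Missed filaments come first. If the inhibitor made filaments fainter or rounded the cells, detection could differ between conditions. Here their appearance and the cells' shape are unchanged, and the network was trained on both conditions, so we expect the same sensitivity. With illustrative true values of 30% and 10%, finding four fifths of the positives gives 24% and 8%, which is still threefold. Missed cells behave similarly, because losing the same proportion from each denominator preserves the ratio. The network also judges objects by their local appearance, so having fewer positives in a well gives it little reason to score each one differently.

False positives are the error that doesn't cancel, because they add a floor to both readings. If 1% of negative cells were miscalled, our example would become 24.7% and 8.9%, a ratio of about 2.8. To pull the ratio down to two, we would need a false-positive rate of about 7%. The tolerance would be tighter if filament-containing cells were very rare to begin with. However, the probe is nuclear, which limits confusion with cytoplasmic fibres, and the network has seen annotated negatives from both conditions. Nothing given suggests a floor comparable to the real signal, and a held-out set of annotated images would show its size.

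We should therefore expect the inhibitor wells to read about one third of the DMSO percentage. Both absolute values may be somewhat off, and occasional false positives may make the reduction slightly less than threefold, but the comparison should reflect the real change.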